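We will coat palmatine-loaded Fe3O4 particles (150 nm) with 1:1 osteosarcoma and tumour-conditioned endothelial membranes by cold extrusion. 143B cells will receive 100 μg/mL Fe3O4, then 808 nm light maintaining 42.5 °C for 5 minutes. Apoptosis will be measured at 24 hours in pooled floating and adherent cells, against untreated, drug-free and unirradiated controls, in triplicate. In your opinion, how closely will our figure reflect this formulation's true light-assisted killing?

Following the palmatine from loading onwards, some may leak during extrusion, and some particles may stay on the filter. That changes the drug carried per particle, but you are testing the finished formulation, so dosing by recovered Fe3O4 keeps the result representative.

In the well, particles enter cells, settle on them or remain suspended, and all can absorb light. Could heating destroy the material you meant to test? Five minutes at 42.5 °C is far too mild to alter the iron oxide appreciably or decompose palmatine, and particles this small run barely hotter than their surroundings under ordinary continuous illumination. The coat may become leakier, but any resulting drug release is part of the treatment's action.

Next, injured cells can recover, die attached, detach or disintegrate. Pooling recovers the detached fraction, which would otherwise be the main loss. Enough cells would have to fragment completely to distort the percentage, and that is unlikely within 24 hours of such mild heating.

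Finally, the cells become a signal. Palmatine fluoresces green and could contribute background if you use annexin V-FITC. It is weakly excited at 488 nm, however, and your unirradiated cells also carry it, so it is unlikely to create a substantial light-dependent difference. Treated, unstained cells would confirm your gates.

I expect your figure to reflect killing at 24 hours closely, provided you count both early and late apoptotic cells. The increase over the unirradiated formulation gives the light-assisted contribution, and the comparison with irradiated drug-free particles shows what palmatine adds.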